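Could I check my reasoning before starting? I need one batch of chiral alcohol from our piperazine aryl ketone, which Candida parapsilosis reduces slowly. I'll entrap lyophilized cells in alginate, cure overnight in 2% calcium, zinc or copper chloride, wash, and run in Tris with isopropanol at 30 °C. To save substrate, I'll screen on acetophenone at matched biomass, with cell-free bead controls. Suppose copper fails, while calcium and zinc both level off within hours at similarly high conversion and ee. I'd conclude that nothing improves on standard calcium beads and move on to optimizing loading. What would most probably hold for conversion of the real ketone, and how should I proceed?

Acetophenone is a useful stand-in only if whatever limits its conversion also limits the real substrate. When two preparations level off within hours at the same high value, with isopropanol as the hydrogen donor, I suspect both have reached the equilibrium set by the alcohols and ketones. That endpoint could conceal quite different activities and lifetimes. A slowly reduced ketone will be sensitive to both.

The cell-free controls address background reaction and acetophenone uptake, and matched biomass removes loading as an explanation. Copper failing on an easy substrate is sufficient reason to drop it. None of this establishes that calcium and zinc are equivalent over a long run.

The piperazine adds a difference that acetophenone cannot probe. If it retains a basic nitrogen, it will be partly protonated and can associate with alginate carboxylates, while its neutral form can coordinate zinc. Zinc also crosslinks alginate less selectively than calcium, giving a different network. Substrate access and bead durability may therefore depend on the cation. Zinc could harm the cells, but good acetophenone conversion after overnight curing argues against severe poisoning, and lyophilized cells recycling cofactor with isopropanol need not grow.

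I therefore expect the real ketone to convert more slowly and probably to separate the two preparations. I lean towards zinc giving higher conversion, though that direction is tentative. I am much surer that the screen cannot establish calcium as the best choice.

Before optimizing loading, I would spend a few milligrams of the real ketone comparing calcium and zinc beads over the full intended reaction time, extracting beads as well as liquid to measure conversion and ee. The batch should then be made with the winner.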